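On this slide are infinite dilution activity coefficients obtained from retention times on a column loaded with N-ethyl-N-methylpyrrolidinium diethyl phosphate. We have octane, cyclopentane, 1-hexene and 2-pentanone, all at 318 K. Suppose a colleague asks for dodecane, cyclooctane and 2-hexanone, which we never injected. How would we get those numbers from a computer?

Most of you would select the costliest COSMO-RS level, BP-TZVPD-FINE. For ketones, alcohols and ethers, that is a good bet. For alkanes in this liquid, expect answers around ten times too big. Hydrocarbons are better served by the cheapest level, BP-SVP-AM1, which reads low, though less so than BP-TZVP.

So decide family by family, and always let the cheap level compete. Because reports disagree, check it yourself. Compute the slide's values all three ways, on the same ion-pair basis, and keep whichever minimizes each family's root mean square of ln(predicted/measured).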